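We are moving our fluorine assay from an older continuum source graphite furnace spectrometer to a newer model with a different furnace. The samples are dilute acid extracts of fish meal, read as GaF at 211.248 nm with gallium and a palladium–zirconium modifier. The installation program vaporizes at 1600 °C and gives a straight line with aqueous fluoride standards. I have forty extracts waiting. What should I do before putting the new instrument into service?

Fish meal contains bone, so your extracts carry calcium and phosphate that those standards lack. At 1600 °C, calcium can remove about a fifth of the signal, probably by atomizing and capturing fluorine as CaF. Phosphate's overlapping spectrum also strengthens, pushing readings upward. GaF already forms efficiently at 1200–1300 °C, where moderate calcium does little harm.

These figures rest on thin evidence, so locate the optimum on your own furnace:

1. Pyrolyze near 500 °C and scan vaporization from 1000 to 1600 °C with a standard and an extract.
2. Settle just above the signal maximum, probably around 1300 °C.
3. Confirm recovery of 0.1 mg/L fluoride alone, with calcium and with phosphate at your expected levels. Test them separately, because their errors can mask each other.
4. Dilute extracts toward 0.1 mg/L and spike a second portion with 0.1 mg/L at equal dilution. From integrated absorbances, calculate c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample), then multiply by the dilution factor.

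Dilute further if dense background structure remains, since spiking cannot correct overlap.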